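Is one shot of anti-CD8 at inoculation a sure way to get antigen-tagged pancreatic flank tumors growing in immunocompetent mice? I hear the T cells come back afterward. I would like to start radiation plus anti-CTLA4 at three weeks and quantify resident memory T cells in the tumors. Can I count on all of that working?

Yes, for at least one such line: 200 µg intraperitoneally gives tumors in every mouse. And yes, CD8 cells repopulate by about week three. Confirm both with your line and clone.

Normal function isn't assured. Blocking immunity briefly at implantation prevents that combination's cures in some models, and CD40L blockade also eliminates CD103-positive tumor-specific cells, your very readout. Neither outcome is established for your schedule.

Deplete only if take demands it. If you do, give undepleted mice the same therapy at equivalent tumor size, and stain tumor-specific CD8 cells for CD103 in both sets of tumors.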